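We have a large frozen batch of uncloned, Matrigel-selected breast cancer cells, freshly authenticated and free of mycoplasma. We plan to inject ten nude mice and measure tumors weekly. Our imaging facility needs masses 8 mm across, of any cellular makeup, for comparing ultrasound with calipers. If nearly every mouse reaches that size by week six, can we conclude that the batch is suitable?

Misidentification is the usual worry with a derived line, but your fresh authentication covers that.

More interesting is that a mixture will multiply for weeks, allowing its fastest growers to displace the rest. Something similar possibly explains why plasmids encoding bacterial antiviral defenses can emerge broken from a cloning host. In your mice, leftover parental-like cells could produce nearly all the tumor tissue, making the invasive cells seem more tumorigenic than they are.

That error requires a claim about which cells built the tumor, though, and you are making none. A takeover may well occur, but an 8 mm mass meets the facility's requirement whatever its ancestry. So yes, that result would show the batch to be suitable. Inject and measure as planned, without lineage tracking, and report the take rate and time to size for the line as a whole.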